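**Handout: choosing an endpoint**

Until enough time has passed, slow growth and no growth look alike. Consider E. coli mutants spread around a spot of antibiotic. Resistant colonies usually appear in the cleared zone within two days, but under sulfonamides they need about a week, despite growing normally without drug. The customary deadline misses them.

**Exercise**

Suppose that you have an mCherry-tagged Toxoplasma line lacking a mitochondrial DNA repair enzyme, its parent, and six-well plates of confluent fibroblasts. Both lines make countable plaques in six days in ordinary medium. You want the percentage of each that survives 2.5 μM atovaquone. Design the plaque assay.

**Solution**

A plaque, like a colony, reveals a survivor only after it has multiplied enough. Atovaquone corresponds to the sulfonamide, and the six-day figure describes drug-free growth alone. Borrowing it risks counting living parasites as killed.

Repair mutants can indeed persist in atovaquone with no plaques at days 5–7. Add about 500 tachyzoites per well, allow 4–5 hours for invasion, then replace the medium with drug or solvent and leave it on. Look for healthy vacuoles in spare treated plates on days 5 and 7. Fix separate solvent plates on day 6, and both treated sets at about day 12, a provisional date to confirm from the spares. Survival is 100 × treated plaques / solvent plaques.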